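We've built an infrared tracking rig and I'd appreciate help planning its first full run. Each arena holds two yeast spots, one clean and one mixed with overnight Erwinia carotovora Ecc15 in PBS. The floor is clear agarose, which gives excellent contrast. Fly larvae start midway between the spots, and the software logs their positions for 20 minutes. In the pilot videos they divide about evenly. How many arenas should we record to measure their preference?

An even split appears when larvae meet no aversive cue, or when they have not yet had time to reject it. Your rig invites both, and the floor matters most. Overnight Ecc15 is in stationary phase and apparently becomes repellent only after drawing fresh nutrients from the gel below. Yeast alone won't do, so extra agarose arenas would probably just measure the same tie more precisely.

1. Cast the whole floor from LB or apple-juice agar and readjust your tracking threshold. Nutrient agar does not draw larvae away from clean yeast.
2. Lay down both spots and allow 30 minutes at room temperature before releasing the animals.
3. Film for at least two hours. Larvae enter contaminated food before abandoning it, so a preference missing at 20 minutes can be plain at 120.
4. At early and late times, calculate (number on clean − number on contaminated) ÷ number on either spot.
5. Run the same paste on agarose for comparison, and include nutrient arenas offering clean yeast against heat-killed Ecc15.

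Then use the variation among nutrient arenas to choose your sample size.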